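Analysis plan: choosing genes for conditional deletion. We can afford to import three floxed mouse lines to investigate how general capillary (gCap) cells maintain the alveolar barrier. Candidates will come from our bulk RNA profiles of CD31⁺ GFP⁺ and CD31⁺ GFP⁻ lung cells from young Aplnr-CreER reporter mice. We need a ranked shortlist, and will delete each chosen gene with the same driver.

We will establish which cells express each candidate before ranking it. Enrichment in the GFP⁺ fraction is insufficient, because Aplnr-CreER also marks subsets of arterial and venous endothelium. These make up a few percent of labeled cells in tissue, possibly more given that tiny vessels escape imaging, and their share after sorting is unknown. Labeled venules express Gpihbp1 and Npr3, so neither gene can vouch for our libraries.

A new pilot will divide CD31⁺ GFP⁺ cells into a provisional CD157⁻ Kit-high fraction and the remainder, using fluorescence-minus-one controls. We will accept this gate only if Slc6a2, Amigo2 and Gja5 decline relative to the undivided population while Aplnr persists.

Candidates that hold their expression in the accepted fraction will be ranked by enrichment. Those that follow the arterial or venous markers will be set aside. If the gate fails, single-cell sequencing will supply the assignments.

The deletions will reach labeled arteries and veins too. We will therefore examine those vessels histologically before attributing any barrier defect to gCap cells.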